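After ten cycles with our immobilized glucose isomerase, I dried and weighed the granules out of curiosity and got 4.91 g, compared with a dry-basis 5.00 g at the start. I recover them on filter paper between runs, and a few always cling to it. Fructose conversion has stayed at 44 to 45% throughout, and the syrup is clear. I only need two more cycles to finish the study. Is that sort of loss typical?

Yes, that is an ordinary handling loss. You are down 0.09 g, or 1.8%, over ten cycles, which is about 9 mg per recovery. The granules clinging to the filter paper could easily account for that, and small differences in residual moisture can shift a dry weight by a similar amount. Steady conversion and clear syrup give no sign of a problem, so run the last two cycles as planned.

If the granules you dried are the batch you are continuing with, rehydrate them in your usual buffer or feed before restarting, and note the drying in your records. Drying, especially in a hot oven, can cost activity, so any sudden drop in cycle 11 would more likely reflect that than reuse. To recover the stragglers, rinse them off the paper with a little feed while it is still wet.

In the write-up, you can simply report about 98% dry mass recovery after ten cycles.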